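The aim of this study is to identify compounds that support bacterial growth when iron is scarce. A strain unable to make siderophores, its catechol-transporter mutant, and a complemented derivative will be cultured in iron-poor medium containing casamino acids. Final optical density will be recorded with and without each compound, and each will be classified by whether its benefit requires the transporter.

The usual analysis treats untreated wells as ligand-free, but casamino acids can supply catechol-like iron carriers that feed the parent and conceal a compound's benefit. Evidence is limited to staphylococci, so we will first grow washed parent and mutant with and without the supplement, crossed with 0 or 20 µM added FeCl₃. If the supplement gives the parent an advantage that iron and complementation each remove, we will omit it or substitute purified amino acids. Scoring will begin only when both strains grow poorly unaided, iron rescues both, and a known catechol rescues only the parent.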